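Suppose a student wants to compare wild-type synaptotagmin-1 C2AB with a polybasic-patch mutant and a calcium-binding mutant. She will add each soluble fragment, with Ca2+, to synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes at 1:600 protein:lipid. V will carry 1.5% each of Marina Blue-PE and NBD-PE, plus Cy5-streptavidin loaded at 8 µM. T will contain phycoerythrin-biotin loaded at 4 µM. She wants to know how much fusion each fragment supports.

**1. What is the most important step, and how is it done?**

She should test every fragment with the probes in both orientations. With wild-type C2AB and Ca2+, exchanging the probes causes a large loss of lipid signal and also a loss of content signal, even with leakage protection. A single orientation hides this dependence, and the mutants cannot be assumed to share it equally.

She needs four batches: her planned V and T, a T batch with both lipid dyes and Cy5-streptavidin, and a V batch with phycoerythrin-biotin. Size, protein content and probe loading must match between orientations. She then mixes each pair at 0.25 mM lipid per partner, with 5 µM external unlabeled streptavidin, and monitors lipid and content mixing together.

**2. Could equal probe concentrations or a calibration replace that comparison?**

Neither can. Reducing Cy5-streptavidin to 4 µM might shrink the content gap, although support for this is only a rough comparison between preparations. She should expect part of that gap to remain and the lipid gap to stay wide.

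Calibration is still needed to interpret lipid amplitudes. She should measure FRET in both V and T membranes from 1.5% of each dye down to 0.5%. The curves should be comparable, ruling out a difference in FRET efficiency. At her working density, one complete fusion round produces only around a fifth of the detergent signal, and lipid mixing by itself never proves fusion.

**3. What may she conclude about each fragment?**

If both signals agree across orientations within batch variability, and content mixing confirms fusion, she may use one calibrated orientation for that fragment. Otherwise she should repeat the comparison with a fresh preparation. The comparison cannot pick out a correct orientation, so if the gap holds, she should report both, beside the corresponding wild-type signals, and treat neither as the extent of fusion.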